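Whose division does a macrophage stain reveal? I read that in the brown fat of chilled mice, the macrophage marker F4/80 also labels dendritic cells, which probably supply most of the dividing cells counted. So a label trusted in resting tissue may cover other cells once conditions change.

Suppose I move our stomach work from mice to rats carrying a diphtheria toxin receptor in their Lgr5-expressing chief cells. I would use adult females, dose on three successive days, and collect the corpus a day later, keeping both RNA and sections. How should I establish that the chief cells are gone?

Lgr5 is tempting, but I would be using a resting tissue's label after an upheaval, when other cells may carry it. Surviving gland cells could be my dendritic cells, making chief cells seem plentiful and a good ablation seem bad.

In mice on this schedule, Lgr5 mRNA can hold steady with chief cells nearly absent, apparently because survivors turn it up. Labs disagree, and for rats it is only a suspicion. I'll check with a pilot time course comparing Lgr5 against staining for gastric intrinsic factor (GIF), an independent chief cell marker. Meanwhile I'll judge ablation by GIF-positive cells per gland relative to vehicle controls, and confirm the loss histologically.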